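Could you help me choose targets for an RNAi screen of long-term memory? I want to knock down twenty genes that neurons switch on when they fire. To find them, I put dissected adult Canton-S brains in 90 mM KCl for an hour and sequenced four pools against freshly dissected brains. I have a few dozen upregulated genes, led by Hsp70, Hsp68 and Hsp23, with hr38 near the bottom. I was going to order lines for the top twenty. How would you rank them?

Lists like yours arise when KCl-treated brains are lysed before the activity response has developed. Potassium depolarizes neurons promptly, yet it induces genes more slowly than the optogenetic or thermogenetic firing for which an hour works well. At that point, the standard markers have only about doubled and most hits are stress genes. Your stimulus may well have worked, but reranking cannot recover genes that had not yet risen. I would rebuild the list before ordering lines.

1. Decide on the stimulus. If you can obtain flies expressing ChR2-XXL in all neurons, 30 seconds of 10 Hz blue light in living animals gives a much larger response at 60 minutes.
2. If you stay with KCl, extend the exposure to 90 uninterrupted minutes and lyse at once. This is the change that matters most. Use 85–90 mM KCl, taking out as much NaCl as you add KCl.
3. If you have spare brains, try 60, 90 and 120 minutes. Take the earliest harvest with markers clearly above controls and stress genes no longer dominant. Support for 90 minutes is thin, and the peak could be later.
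4. Keep your fresh controls, but call hits against brains held in normal saline for the same duration. Your present comparison credits KCl with the stress of incubation.
5. Run hr38 qPCR before making libraries. The shift in cycles is log2(fold change), so a doubling gives only one cycle. Look for a shift well beyond your replicate scatter.
6. Inspect the new list, which should be longer, with larger changes and a smaller share of heat-shock genes.
7. Retest candidates with a second stimulus, because many hits depend on how the neurons were stimulated.

Give your twenty places first to genes that pass that retest. Whole-brain responses do not hold in every cell type, so also check your favourites in the neurons you intend to target.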